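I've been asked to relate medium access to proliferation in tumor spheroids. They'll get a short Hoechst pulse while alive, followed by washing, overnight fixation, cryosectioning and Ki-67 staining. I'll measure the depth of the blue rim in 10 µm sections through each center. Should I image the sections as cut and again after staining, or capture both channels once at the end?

The usual worry with spheroids is poor light penetration to the core, but thin sections dispose of that.

What bothers me is treating a diffusible marker as a snapshot. If it keeps traveling after the experiment ends, its reach will exaggerate the original one. In single-cell secretion assays, antibody floats over to other cells' capture particles and makes silent cells seem productive. My rim could likewise supply my core, and I'd conclude that deep cells had good access to medium.

In tumor slices, Hoechst can come through fixation and cutting still localized, only to stain every nucleus on wetting. I don't know that spheroids do this, so I'll compare a spare section before and after buffer.

I'll image twice. The first pass will be on sections air-dried in the dark, without mountant or coverslip. Then I'll stain, align by outline and holes, and take rim depth only from the dry image.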